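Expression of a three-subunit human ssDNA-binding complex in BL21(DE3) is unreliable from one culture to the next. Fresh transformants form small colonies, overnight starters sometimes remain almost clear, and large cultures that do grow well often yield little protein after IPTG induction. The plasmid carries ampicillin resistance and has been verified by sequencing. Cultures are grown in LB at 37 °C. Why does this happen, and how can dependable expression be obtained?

This sounds like RPA, which is toxic to E. coli. Leaky T7 expression slows producers, and because secreted beta-lactamase destroys ampicillin, cells that lose the plasmid or stop expressing take over.

1. Transform freshly each time, and use 100 µg/mL carbenicillin with 0.5 to 1% glucose in plates and starting cultures.
2. Pick small colonies, since large ones may be nonproducers.
3. Avoid saturated starters. Inoculate one colony directly into 1 to 2 L, leave it unshaken overnight at 37 °C, then shake.
4. At an OD600 of 0.5 to 0.8, induce with 0.3 mM IPTG for 2 to 3 hours.

If yields still vary, plate preinduction cells with and without antibiotic. Fewer colonies with antibiotic indicate plasmid loss, while equal counts suggest expression mutants. Tighter control in BL21(DE3) pLysS or BL21-AI helps with both.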